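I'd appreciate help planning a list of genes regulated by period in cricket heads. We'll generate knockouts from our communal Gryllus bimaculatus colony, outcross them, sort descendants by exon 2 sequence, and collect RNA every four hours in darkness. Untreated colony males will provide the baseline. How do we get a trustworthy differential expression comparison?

First establish two intact period copies in founders, mates and baseline males. One colony carries a natural null deletion whose homozygotes mimic PCR failure. Heterozygotes should sequence normally, so your baseline could conceal mutants.

Where neither verified parents nor two target alleles in an uninjected animal settle it, compare exon 2 with a single-copy autosomal reference by replicate qPCR. Scale to an uninjected cricket with two exon 2 alleles. Accuracy here remains unconfirmed, so validate in-house. Exclude ratios near 0.5 or zero that exon 3 confirms, and build your expression groups from stock near 1.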